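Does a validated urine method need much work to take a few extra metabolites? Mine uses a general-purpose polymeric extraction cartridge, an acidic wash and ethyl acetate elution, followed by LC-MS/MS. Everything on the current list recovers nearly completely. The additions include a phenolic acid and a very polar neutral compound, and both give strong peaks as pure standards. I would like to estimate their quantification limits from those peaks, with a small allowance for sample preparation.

A small allowance could leave you wrong by a factor of ten on recovery alone. General-purpose polymers are not interchangeable. In a procedure like yours, Oasis HLB can yield only around a tenth of a phenolic acid that Bond Elut Plexa yields in full, and a polar neutral can show the opposite preference. The pattern is not well established, and some acids do fine on HLB, so each addition needs its own measurement.

Take at least two sorbent chemistries and a single urine pool. For each sorbent, run unspiked blanks, then spike the complete analyte list into three samples ahead of extraction and into three finished extracts. The ratio of early-spike area to late-spike area, times 100, is your recovery. A result far over 100% suggests interference.

Where the loss is large, switch cartridges or test a different eluent. If your two additions demand different sorbents, favor the one that needs more sensitivity and give the other its own labeled standard.

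Before estimating limits or picking spikes, also compare the late spikes with solvent standards, because urine can heavily suppress even a fully recovered compound.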